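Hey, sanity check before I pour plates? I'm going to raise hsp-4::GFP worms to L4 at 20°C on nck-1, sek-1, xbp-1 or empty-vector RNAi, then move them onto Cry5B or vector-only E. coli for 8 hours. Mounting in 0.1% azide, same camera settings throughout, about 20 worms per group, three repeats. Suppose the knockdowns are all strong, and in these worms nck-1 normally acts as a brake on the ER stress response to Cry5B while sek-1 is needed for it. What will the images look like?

I'm picturing an L4 that has eaten RNAi bacteria since hatching and now lands on the Cry5B lawn. It loses its supply of double-stranded RNA, so could the knockdown fade? The target protein would have to recover substantially within eight hours, and established RNAi in worms generally lasts much longer than that. I expect it to hold.

Soon after the first mouthfuls, pores form in the gut and the worm slows its feeding. It has already swallowed the trigger, though, and eight hours allows time for signalling, xbp-1 splicing, and GFP synthesis and maturation. The sek-1 and xbp-1 animals will tolerate the damage less well, so I wonder whether they could look dark simply because they are dying. That would require widespread collapse within hours, whereas Cry5B killing usually takes days. I expect sick but living worms, and any extra sickness in the nck-1 group is unlikely to hide its stronger response.

Finally, the worm spends some minutes in roughly 15 mM azide. Respiration stalls, but making new fluorescent GFP takes far longer than ordinary mounting, and the GFP already present is stable. With prompt imaging, I'm still seeing the response to the plate.

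So I'd pour the plates. On vector-only E. coli, I expect dim worms with the usual basal signal, including the spermathecae. On Cry5B, empty-vector RNAi worms should show clearly increased intestinal GFP, and nck-1 worms should be brighter still. The sek-1 worms should stay near their own baseline, and the xbp-1 worms should show little or no induction and may be dimmest overall. Since the brake acts on the Cry5B response, nck-1 knockdown need not brighten unexposed worms. I'd set the common exposure using the nck-1 plus Cry5B group so that saturation doesn't hide the difference.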